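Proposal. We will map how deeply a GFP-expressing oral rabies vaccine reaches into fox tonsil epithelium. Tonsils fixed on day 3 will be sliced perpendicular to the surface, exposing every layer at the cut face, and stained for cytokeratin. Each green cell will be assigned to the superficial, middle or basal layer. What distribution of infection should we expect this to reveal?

Review. Dimmer imaging of the basal layer need not worry us, since your cut puts all layers equally close to the objective. However, a single snapshot can contain events of different ages. If their marker wanes, the map favours the places reached most recently, and a difference in timing looks like a preference for location.

Here the marker is GFP. It agrees with viral nucleoprotein (N) in fox tonsils on day 1, but from day 2 some heavily N-stained cells lack it, probably because N inclusions outlast the soluble reporter. Expect an incomplete map. If superficial cells are infected first, I suspect they will be missed most, making the vaccine seem to favour deeper layers, though that pattern needs testing.

Please map infection by N immunostaining, with GFP as a secondary attribute. Give anti-N its own red or far-red channel, separate from cytokeratin, and search for foci there. Score cytoplasmic signal against unvaccinated and secondary-only controls, and confirm that cells without GFP contain inclusions. Then report double-positive and N-only cells for each layer, using their sum per surveyed volume as the depth profile.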